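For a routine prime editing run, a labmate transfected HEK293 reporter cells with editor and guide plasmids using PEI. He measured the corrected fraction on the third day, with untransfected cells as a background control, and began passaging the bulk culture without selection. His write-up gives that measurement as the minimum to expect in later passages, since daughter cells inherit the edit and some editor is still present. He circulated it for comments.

His minimum is more likely to be near the peak. Inheritance preserves the edit within a lineage, but the percentage also depends on how quickly each lineage resumes growing. Edited cells are probably those most burdened by PEI and DNA, so lightly transfected neighbors overtake them even if the edit itself is neutral. A single missed doubling would shrink one cell in ten to about one in nineteen.

He should replace the forecast with readings taken three days apart until they agree, and state retention as the last value over the first. The decline is not widely documented and its cause is inferred, which makes his own controls valuable. He should let sorted populations recover, pair positives in equal numbers with negatives and separately with parental cells, and sample for twelve days. If only the original culture declines, delivery is the better explanation. Comparing cultures with and without reporter-linked selection will address silencing.

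To keep more edited cells, he can adopt a gentler reagent or integrate the editor and maintain selection for it. The standard CMV promoter can work badly once integrated, so he should use CAG. Weak editing after a week of selection calls for checking editor expression ahead of any change to the guide.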